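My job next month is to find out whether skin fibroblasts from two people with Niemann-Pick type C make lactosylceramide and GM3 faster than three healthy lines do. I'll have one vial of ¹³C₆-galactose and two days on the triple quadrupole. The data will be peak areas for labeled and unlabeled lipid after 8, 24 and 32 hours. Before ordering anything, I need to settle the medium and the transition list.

My instinct is to drop the glucose so it won't dilute the tracer, but that could cost me much of my labeling. I also can't assume one labeled sugar per lipid. In these cells, even at high glucose, most labeled lactosylceramide and GM3 carries two, so an M+6 method would overlook over two thirds of the labeled molecules.

I'll order regular DMEM with 25 mM glucose and add the tracer at 2.5 mM. For both lipids, I'll program singly charged precursors at +6.02 and +12.04 and add the M+6 and M+12 areas together.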